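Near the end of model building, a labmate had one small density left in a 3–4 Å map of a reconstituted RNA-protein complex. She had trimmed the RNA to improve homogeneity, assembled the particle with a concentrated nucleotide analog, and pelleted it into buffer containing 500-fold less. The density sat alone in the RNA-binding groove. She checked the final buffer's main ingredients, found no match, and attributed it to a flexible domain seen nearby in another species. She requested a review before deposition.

Her search began too late in the protocol. Trimming the RNA can expose a site that suits a free nucleotide, and assembly supplied plenty of one. That analog may still be there and should be tested ahead of the domain. The review asked for the following work.

First, she should count every reagent at the highest level it ever reached. After resuspension, C ≈ C_buffer + f × C_assembly, where f is the proportion of the final volume that came from the assembly mixture. With a nominal 500-fold drop, an f of 2% leaves about eleven times the stated concentration. An assumed Kd in C/(C + Kd) settles nothing, since that expression needs a real affinity and a system at equilibrium.

Second, she should identify the part of the groove that trimming emptied, and measure the density against a known nucleotide in her map. A triphosphate is near 0.5 kDa, whereas a 70-residue domain is some sixteen times heavier and should display secondary structure. Protein or RNA takes precedence if the density is that large or merges with a chain.

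Third, if it is separate and nucleotide-sized, she should model the analog, regardless of whether its intended pocket is full. A planar, stacked base and phosphates adjoining basic residues or magnesium would support it. She should then compare other additives and ions, refining against one half-map and reserving the other for checking.

Fourth, she should verify that the borrowed domain is itself conserved, and examine resolution-matched maps for dependence on both the analog and a vacant groove. How often and how such retention occurs is unknown, and the evidence is tentative. She can test it directly by withholding or exchanging the analog.

Finally, if the fit stands, the deposition should call the density consistent with the analog and probably due to reconstitution, give the assembly concentration, and propose no function. Otherwise, ambiguous density should be left without atoms.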